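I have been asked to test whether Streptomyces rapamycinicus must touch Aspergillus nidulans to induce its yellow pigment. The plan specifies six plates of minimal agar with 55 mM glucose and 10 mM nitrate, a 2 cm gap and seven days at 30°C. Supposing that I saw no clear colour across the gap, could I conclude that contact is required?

Nothing here limits how many receivers will share the output of one sender. If demand rises against a fixed supply, a working process can look dead. I recall that in purified yeast DNA repair, adding a mismatch sensor nearly abolishes the polymerase's background product, possibly because both need the same clamp protein.

My scarce item would be the inducer, and the rivals would be the hyphae themselves. Minimal agar sounds lean, but it supports dense growth in which induction is barely visible. Too little inducer per cell is a likely explanation, although nutrients might also act directly. Either way, pale plates would not establish a need for contact.

I need sparse mycelium. I will leave carbon and nitrogen out of the bulk agar and feed the organisms from separate 15 mm plugs, minimal agar for the fungus and M79 for the bacterium. I will look for yellowing on the facing side, include a fungus-only plate, and repeat with the bacterium in dialysis tubing to exclude hidden contact.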